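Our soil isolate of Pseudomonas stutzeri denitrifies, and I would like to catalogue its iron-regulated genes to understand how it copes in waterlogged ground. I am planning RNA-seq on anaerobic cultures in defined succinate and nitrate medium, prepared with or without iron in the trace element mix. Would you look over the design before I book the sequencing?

Most people would drop the iron and take weak growth as confirmation, but that can mean sequencing cells with almost no starvation response. In the related P. aeruginosa, at least one strain nearly stops growing anaerobically on nitrate without iron, while PrrF and pvdS stay close to baseline. Adding the Fe(II)-binding protein calprotectin to replete medium gives better growth and strong induction of both. Even in that species the picture varies by laboratory, so for your isolate this is a reason to test.

1. Design RT-qPCR assays for your isolate's PrrF and feoB homologues.
2. Purge stoppered, acid-washed glass vials for 2 h with 5% CO2 in N2.
3. Use one preculture to start triplicates in complete medium, medium without iron, and complete medium with 10 µM human calprotectin heterodimer. Include 1 mM Ca throughout.
4. Compare the markers at about 8 h, adjusting for your isolate's growth rate.
5. Since calprotectin binds several metals, test reversal with 5 µM heme, provided your isolate can use it.

If omission gives strong induction, keep your cheaper, more specific design. If only calprotectin does, book the sequencing for that treatment.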